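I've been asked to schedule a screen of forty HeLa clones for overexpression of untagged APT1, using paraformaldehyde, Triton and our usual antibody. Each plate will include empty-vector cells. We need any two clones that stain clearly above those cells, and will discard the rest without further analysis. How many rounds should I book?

Background could pass for expression, but the empty-vector wells take care of that.

I am relying on one epitope in fixed cells, and covered epitopes make proteins look scarce. An antibody can miss the protein α2δ1 in certain complexes, possibly because sugars get in its way. Endogenous APT1 can also be missed, probably through masking, until 30 minutes in 5% SDS at pH 9.0 and 5 minutes at 95°C reveal it in mitochondria. Reports conflict, so for localization I'd check that against a knockout, ignoring the apparently tag-driven Golgi pattern of fluorescent fusions.

But this job uses only positives. Masking might dim the native protein or cost me a modest expresser, yet it can't make a clone bright, and Triton staining can detect overexpressed APT1. I conclude nothing from the discards.

I'll book one round of ordinary staining, image at a fixed exposure, and keep two clearly bright clones.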